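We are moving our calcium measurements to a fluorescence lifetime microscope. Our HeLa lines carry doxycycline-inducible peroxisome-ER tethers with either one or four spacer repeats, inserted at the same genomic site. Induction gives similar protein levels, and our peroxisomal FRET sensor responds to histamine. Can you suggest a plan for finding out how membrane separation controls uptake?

A shared insertion site helps equalize production, but the spacer can still change how much tether reaches peroxisomes and where they settle. Lifetime imaging corrects neither. Your lines also retain native ACBD5 contacts, which may make both tethers seem competent when only one can restore lost uptake.

Build the experiment around that rescue. Add a non-bridging line, and treat all three lines with either ACBD5 or control siRNA 72 hours ahead. Transfect the sensor and induce 24 hours ahead, provided that gives adequate expression. Establish depletion by immunoblot and detachment by increased peroxisome speed. Use a camera at 50 ms per frame, before histamine slows movement.

Give equal care to localization. With a spectrally separate tether label, measure the peroxisomal fraction of its signal and peroxisome distance from the nucleus, cell by cell. Select cells from the range of peroxisome-bound signal common to both lines, even if this requires different doxycycline doses.

Evoke ER release with 100 µM histamine in calcium-free buffer. Once the signal recovers, supply 1 mM calcium to follow entry across the plasma membrane. Losing ACBD5 should mainly impair the first response.

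Convert donor lifetimes to FRET efficiency as 1 minus the sensor's donor lifetime divided by the donor-only lifetime. Present resting value, peak and peak minus rest, since tethers can lower the starting point. Collect the same measurements in the cytosol.

Fit tether, depletion and their interaction, with independently transfected batches as replicates. Ask whether any advantage remains among cells alike in targeting and position.

A conclusion about separation additionally requires electron micrographs showing different gaps, alongside comparable targeting, position, contact extent and cytosolic signals. Otherwise, conclude only that the constructs differ. Experience with this approach is limited and the matching has not been validated, so measure your effect sizes in a small run first.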